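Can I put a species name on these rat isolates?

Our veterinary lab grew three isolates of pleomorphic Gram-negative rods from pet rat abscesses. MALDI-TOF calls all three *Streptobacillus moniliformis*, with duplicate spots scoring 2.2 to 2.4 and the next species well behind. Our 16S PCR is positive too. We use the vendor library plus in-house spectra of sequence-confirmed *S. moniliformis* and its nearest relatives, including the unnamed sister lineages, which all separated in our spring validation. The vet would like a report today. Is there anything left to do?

Report all three as *Streptobacillus moniliformis*, without waiting for sequencing.

A high score can mislead when a library holds the familiar species but lacks its closest relatives. A sister species shares many protein peaks and has no entry of its own to compete for the match, so it can pass 2.0 even while distant relatives fail. It may share the PCR primer sites as well. With such a library, your two tests would establish only the genus, and a species name would need gene or genome sequences.

Your library, however, contains the nearest relatives, and you have shown that it separates them. They had the chance to match your isolates and came well behind. You can therefore follow the ordinary routine.

1. Confirm that the run's calibration passed and that the positive and negative PCR controls behaved properly.

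2. Check that the cultures were pure, and that you grew and prepared them according to your validated procedure.

3. Apply your usual acceptance rules. Your duplicates agree, exceed 2.0 and have no close runner-up, so there is no conflict to resolve.

4. Record the scores, PCR results and library version, with a reference to the spring validation.

5. Send the report today, with wording such as "*Streptobacillus moniliformis*, identified by MALDI-TOF against a validated, supplemented library." Include your standard comment that this organism can infect people who handle rats.

Laboratories have had mixed results in separating these organisms, so performance needs checking locally. Your validation was that check, and you need only glance at its record when signing off to see that it covers the library version in use. Save sequencing for a future isolate that scores poorly or matches two species about equally. These three do neither.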